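Partial inhibition of a transporter by a cysteine-modifying reagent invites the conclusion that the modified protein still works. When the cysteine faces the cytoplasm, however, much of the protein may never be modified, because too little reagent crosses the membrane. Adding enough detergent reveals the full effect.

An antibiotic can likewise seem useless against biofilm in intact catheter pieces implanted in rodents. Tissue plugs the tubes and probably shuts the drug out, so they should be split before use. Both measurements mix up how much a target responds with how much of it is reached.

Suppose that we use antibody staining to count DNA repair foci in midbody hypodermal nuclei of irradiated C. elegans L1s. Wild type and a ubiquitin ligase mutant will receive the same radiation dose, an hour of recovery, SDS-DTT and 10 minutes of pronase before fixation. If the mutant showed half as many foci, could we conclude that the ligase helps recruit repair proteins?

This count also combines abundance with access. The antibody is our reagent, and the larval covering is our membrane or plug. An underdigested mutant could lose its fainter foci from view, imitating a recruitment defect, so the result alone would not support the claim.

Strains need very different pronase times, some 7 minutes and others 15–30, and the cause is unknown. Nor can we find one sufficient dose for all, as with detergent in a single cell line, because a digestion long enough for slow strains may disintegrate fast ones.

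1. Use similar pellets, about 5 µL each, and give exactly 2 minutes of SDS-DTT.
2. Wash, add 100 µL of 15 mg/mL pronase, and pass through a 25-gauge needle a few times each minute.
3. Inspect every tube every few minutes, stopping each with serum-containing medium when fragments and single cells begin to increase.
4. Count foci only in animals stained by a control nuclear antibody, and reject preparations still intact at 30 minutes.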